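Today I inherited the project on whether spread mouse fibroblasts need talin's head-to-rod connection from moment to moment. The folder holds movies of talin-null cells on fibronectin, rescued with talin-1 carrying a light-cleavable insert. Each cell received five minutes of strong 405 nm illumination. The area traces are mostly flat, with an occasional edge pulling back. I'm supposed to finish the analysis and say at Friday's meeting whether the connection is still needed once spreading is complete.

Flat traces can arise either because the link is unnecessary or because it never opened. With PhoCl-type inserts, I can't assume that tension promptly drags the pieces apart. The stray retractions could be photodamage, which a noncleavable control would reveal. On Friday I'll say the question is still open.

I need a joint whose release I can see. AsLOV2 bound to Zdk2 withstands talin-like forces for minutes in the dark and separates under faint blue light. I'll divide talin after residue 447, giving head–mCherry–AsLOV2 and Zdk2–YPet–rod. Reattachment between pulses could hand me another false negative, so I want V416L, which rebinds about three times more slowly than wild type.

First I'll establish that rescue takes both halves. Then I'll film with 514 and 561 nm, never 488, and apply repeated 458 nm pulses, initially at 3 mW/cm² with four scan iterations. Cells with light-insensitive AsLOV2 get the same treatment.

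If it works, YPet should slide inward, mCherry should stay behind, and area should drop below baseline within tens of seconds, while unlit adhesions persist.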